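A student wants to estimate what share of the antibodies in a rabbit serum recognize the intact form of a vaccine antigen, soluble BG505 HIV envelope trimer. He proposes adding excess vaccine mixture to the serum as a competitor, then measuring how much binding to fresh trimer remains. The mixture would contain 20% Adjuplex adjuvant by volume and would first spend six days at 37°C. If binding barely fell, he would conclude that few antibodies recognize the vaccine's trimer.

**1. Would weak competition justify his conclusion?**

No. Adjuplex at 37°C removes BG505's detectable apex and receptor-site binding within three days, although the protein lasts a week in equally warm saline. His competitor would leave antibodies to those sites free, so he would underestimate their share.

**2. How can he tell whether a competitor is usable?**

He should warm trimer in saline and in the actual mixture, sampling on days 0, 1, 3 and 7. Each sample needs a native gel and biolayer interferometry with PGT145 (apex), VRC01 (receptor site) and F105 (open forms). For the first two, retention is 100 × response / adjuvant-free starting response, measured in the linear range. A usable competitor keeps both signals and its trimer band without gaining open forms.

**3. Which competitor should he choose?**

Changing to ISCOMATRIX adjuvant still sacrifices about half the binding in a week. Glutaraldehyde cross-linking holds BG505 stable for a week in either adjuvant, but can diminish binding at the apex and elsewhere, which could also bias his estimate. His question needs no warm adjuvant, so he should compete with untreated trimer kept in saline at 4°C.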